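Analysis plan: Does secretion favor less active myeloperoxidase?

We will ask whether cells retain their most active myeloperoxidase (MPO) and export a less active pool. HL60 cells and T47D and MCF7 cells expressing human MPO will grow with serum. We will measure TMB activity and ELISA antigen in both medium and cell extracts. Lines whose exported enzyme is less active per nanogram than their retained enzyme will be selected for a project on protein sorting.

Selection will rest on cultures grown with catalase. In ordinary medium, even with serum, hydrogen peroxide irreversibly inactivates secreted MPO while leaving it detectable by ELISA. The loss varies by line, so damage after export could pass for selective sorting and send us after the wrong cells. Catalase prevents almost all of this loss in HL60 and T47D, and practical experience supports the same treatment for MCF7.

**Culture.** Every line will receive catalase for the full 48 hours, with fresh supplemented medium at 24 hours. As the required dose has not been defined, we will begin at 0.5 µM, which T47D tolerates. We will add 50 nM catalase to collected medium and include 50 nM in the extraction buffer. Medium treated only at collection will be ineligible, because its MPO has already been damaged.

**Assays.** Samples will be applied to high-binding plates coated with 2 µg/mL polyclonal anti-MPO antibody. Washing will remove catalase, which would otherwise deplete the reaction's peroxide, and TMB development will last 30–45 minutes. Antigen will be measured in separate wells, as hands-on experience indicates that the activity reaction can destroy it. Purified MPO will calibrate both assays. Catalase-containing medium, alone and spiked with purified MPO, will reveal background and carryover.

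**Calculation.** For each compartment, specific activity will equal calibrated activity divided by antigen. For each independent culture, we will then calculate:

Export ratio = secreted specific activity / intracellular specific activity.

We will summarize this ratio by line with a confidence interval.

**Decision.** If secreted specific activity stays well below that of purified MPO, we will verify the catalase's activity and repeat at a higher dose before interpreting the deficit. A line will advance to the sorting project only if its export ratio remains clearly below one once additional catalase brings no further gain.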